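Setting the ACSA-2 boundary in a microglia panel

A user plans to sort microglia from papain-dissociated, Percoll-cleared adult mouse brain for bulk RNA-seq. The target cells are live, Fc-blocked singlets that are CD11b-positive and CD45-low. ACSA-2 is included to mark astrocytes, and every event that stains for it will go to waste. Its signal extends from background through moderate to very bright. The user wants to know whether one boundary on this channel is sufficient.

One boundary is sufficient. Brightness within the positive range matters when astrocytes are being collected from this kind of preparation, because including ACSA-2-intermediate events with the high cells raises neuronal and endothelial markers. In this panel, both populations are discarded. Whatever the intermediate events consist of, dividing them from the high cells would change nothing in the collection tube.

Set up the sort in the normal way.

1. Apply the Fc block before staining, since myeloid Fc receptors can bind the ACSA-2 antibody and push microglia into the discarded region.
2. Set compensation with single-stained controls, then gate live singlets.
3. Run a sample containing every reagent except ACSA-2, and place the boundary at the upper edge of the microglial background.
4. From the events below that boundary, collect the CD11b-positive, CD45-low population.
5. Reanalyze a small aliquot to check purity, and keep the same criteria for every animal.

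Proceed with the single positive-versus-negative threshold and send everything above it to waste.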